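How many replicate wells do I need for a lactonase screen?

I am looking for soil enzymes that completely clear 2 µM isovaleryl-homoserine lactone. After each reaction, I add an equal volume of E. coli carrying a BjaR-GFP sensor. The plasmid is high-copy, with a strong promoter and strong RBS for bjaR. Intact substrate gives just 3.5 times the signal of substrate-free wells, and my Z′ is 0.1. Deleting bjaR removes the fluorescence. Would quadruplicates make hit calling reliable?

Widen the assay window before budgeting replicates. Averaging four wells at best halves random error, at four times the cost. Your sensor probably makes far too much BjaR, which can switch on GFP without ligand and also hold down the maximum signal.

Swap the bjaR RBS for BBa_B0033, nominally 1% of BBa_B0034. Make a second version that also has an inefficient start codon, and keep GFP translation unchanged. You can reasonably hope for much darker cleared wells and brighter intact-substrate wells, although the gain needs checking in your strain.

Titrate both beside your present sensor and fit Hill curves to obtain the midpoint EC50 and coefficient h. Weakening raises EC50, but you have 1 µM substrate after mixing. For 95% response you need EC50 × 19^(1/h) to be at most 1 µM, which allows an EC50 near 50 nM when h is 1.

Take the qualifying sensor with the greatest contrast and a baseline distinguishable from autofluorescence. Recalculate Z′ = 1 − 3(SDon + SDoff)/|mean on − mean off|. Above 0.5, single wells followed by hit confirmation are usually adequate.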